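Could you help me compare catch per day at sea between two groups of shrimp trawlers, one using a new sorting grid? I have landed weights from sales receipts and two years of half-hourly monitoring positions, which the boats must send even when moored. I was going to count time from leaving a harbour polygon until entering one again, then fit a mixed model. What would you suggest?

Fix your denominator before modelling. Even with compulsory reporting, around an eighth of trips can lack a harbour fix at one end. Polygons then join trips or count mooring as sea time, depressing catch rates, and flagged trips still have no duration.

For each gap, subtract the time needed to steam into port and back out. If a boat disappeared inbound, returned outbound and had time left to unload, split there, tuning distance, speed and gap thresholds for each harbour. Confirm against sales receipts. Set arrival and departure using distance to the dock divided by speed, then calculate your rates.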